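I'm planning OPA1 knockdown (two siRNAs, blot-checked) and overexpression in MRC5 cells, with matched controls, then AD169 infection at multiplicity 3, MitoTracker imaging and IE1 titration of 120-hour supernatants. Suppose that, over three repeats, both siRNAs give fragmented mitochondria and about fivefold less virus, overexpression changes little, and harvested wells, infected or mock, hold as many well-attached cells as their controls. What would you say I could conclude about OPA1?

If I imagine this conclusion turning out wrong, my first suspect is cell death. Losing OPA1 can sensitize cells to apoptosis, and dying fibroblasts would both fragment their mitochondria and make less virus. But to explain a fivefold drop that way, I would need to lose something like four fifths of the producing cells. The harvested wells hold as many well-attached cells as their controls, infected or not, so death on that scale is very unlikely. An off-target effect shared by two separate siRNAs is also a poor explanation.

What can the counts and blots not see? They can't tell me why living cells yield less. OPA1 maintains cristae, respiration and mitochondrial DNA as well as fusing inner membranes, so its loss could limit energy supply or prime antiviral signalling. I find those routes quite plausible, but they would still be consequences of losing OPA1. They would only make me wrong if I claimed that mitochondrial shape itself controls yield. Cytomegalovirus also fragments mitochondria, so I would judge the knockdown's effect on shape mainly in the mock wells.

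Could the titration mislead me, with interferon carried over in the supernatant suppressing IE1 in the indicator cells? It would have to suppress about 80% of the signal after dilution, which seems unlikely, and counts that scale with dilution would confirm that it doesn't.

I would conclude that OPA1 is needed for a normal mitochondrial network and for full production of extracellular infectious AD169 in MRC5 cells, with depletion costing about fivefold at 120 hours and cell loss not accounting for it. Provided the overexpressed protein is made and processed properly, its small effect suggests that normal levels are already sufficient. I would leave open which OPA1 function matters and which stage of infection is affected.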